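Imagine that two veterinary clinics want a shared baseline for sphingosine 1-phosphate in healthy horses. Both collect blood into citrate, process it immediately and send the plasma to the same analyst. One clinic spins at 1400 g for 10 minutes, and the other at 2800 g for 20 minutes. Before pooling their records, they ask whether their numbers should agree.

Both platelets and erythrocytes store this lipid. Removing platelets lowers readings substantially, but spinning at 2000 g or more for 20 minutes can lift them slightly again, possibly through erythrocyte compression.

So count platelets first, because identical settings clear them differently between labs, for reasons unknown. Only with clearance confirmed should you expect the gentler clinic to read somewhat lower.

This pattern comes from human plasma, and laboratories disagree. Check it by processing each horse's blood both ways, then convert the hard-spin mean using exp(mean(ln(moderate/hard))).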